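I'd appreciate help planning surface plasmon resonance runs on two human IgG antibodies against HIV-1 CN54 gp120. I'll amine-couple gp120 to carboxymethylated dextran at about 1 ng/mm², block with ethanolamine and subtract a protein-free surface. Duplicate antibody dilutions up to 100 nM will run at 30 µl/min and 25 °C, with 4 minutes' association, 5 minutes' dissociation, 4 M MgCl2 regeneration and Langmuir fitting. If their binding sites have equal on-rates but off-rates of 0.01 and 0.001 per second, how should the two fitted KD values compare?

Your site-level rates imply a tenfold KD difference, provided each antibody binds through one site. The dextran, however, also concentrates gp120 on flexible tethers. At 1 ng/mm² in a layer roughly 100 nm thick, you have around 80 µM gp120, with neighbours a few tens of nanometres apart on mobile chains. Many IgGs will therefore engage both arms, and a released arm can rebind before its partner lets go. This can slow dissociation by orders of magnitude, and rebinding within the layer adds to it. Reference subtraction corrects neither effect.

Your dissociation window then becomes limiting. In five minutes, monovalent binding would lose about 95% and 26% of the signal, both measurable. An apparent off-rate of 0.00001 per second loses only 0.3%, comparable to drift. Ideal bivalent binding could widen the true gap, while drift and mixed binding modes can compress the fitted one.

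Amine coupling and 4 M MgCl2 may also damage some epitopes. That mainly reduces capacity, can be checked with a repeated injection, and is probably secondary here.

Expect both fitted KDs to be artificially tight, with no dependable tenfold ratio. The slower-dissociating antibody will probably still look tighter, but the two may be hard to distinguish, with the gap most likely compressed if both curves flatten. Instead, capture each IgG at low density through its Fc and inject monomeric, size-exclusion-purified gp120, or run Fabs over a sparse gp120 surface. With dissociation extended to 15–20 minutes, you should recover the tenfold lower KD for the 0.001 per second antibody.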